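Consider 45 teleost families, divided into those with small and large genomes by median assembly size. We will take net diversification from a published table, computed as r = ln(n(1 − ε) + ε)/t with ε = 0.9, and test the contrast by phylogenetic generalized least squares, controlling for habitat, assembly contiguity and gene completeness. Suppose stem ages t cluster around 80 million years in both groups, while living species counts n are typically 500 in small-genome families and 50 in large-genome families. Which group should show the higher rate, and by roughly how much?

With ε = 0.9, the expression becomes r = ln(0.1n + 0.9)/t. A typical small-genome family gives ln(50.9)/80, or about 0.049 per million years, and a typical large-genome family gives ln(5.9)/80, or about 0.022.

Because rates are calculated from richness and age, a difference could simply reflect one group being younger. Here both are about 80 million years old, so the contrast comes from species numbers, with the logarithm compressing the tenfold gap. The regression will determine its adjusted size and significance.

The small-genome families should show the higher net diversification rate, by roughly 0.027 per million years, or about 2.2-fold.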